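Dear colleague,

Read hastily, an unchanged blot says that the kinase Akt does nothing to a protein complex that it binds. In fact, Akt holds so few of the complexes that the untouched majority swamps a big change. You see that change only by isolating Akt with its passengers.

Psychologists can be similarly misled. When a demonstration of where rewards lie is hidden, average performance drops as though everyone forgot a little. Yet much of the drop comes from a few people who remember every location and copy even the failures. Nobody knows why they do. Both summaries spread a concentrated effect thinly over everything, which brings me to your plan.

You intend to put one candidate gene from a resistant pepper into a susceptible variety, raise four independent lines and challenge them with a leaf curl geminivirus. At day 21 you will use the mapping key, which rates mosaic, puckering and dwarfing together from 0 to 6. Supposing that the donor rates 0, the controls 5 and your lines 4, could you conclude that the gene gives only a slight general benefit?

Your key also folds distinguishable things into one number. A vanished mosaic would correspond to Akt's few complexes, or the few copiers, and continued puckering and dwarfing to the unaffected majority. You could then call a strong, specific effect weak and general. Since your parts are symptoms, picking out the best plants would not solve this.

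For pepper this is only my suspicion, but in Arabidopsis a single gene can suppress yellowing and cut viral load tenfold while scarcely affecting curling. Give every plant three blind scores, one per symptom, using mock-inoculated plants of its own line as the healthy reference. Test each score against susceptible controls, and quantify viral DNA. If independent lines repeatedly carry less virus and improve in even one symptom, claim resistance, although they fall well short of the donor.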